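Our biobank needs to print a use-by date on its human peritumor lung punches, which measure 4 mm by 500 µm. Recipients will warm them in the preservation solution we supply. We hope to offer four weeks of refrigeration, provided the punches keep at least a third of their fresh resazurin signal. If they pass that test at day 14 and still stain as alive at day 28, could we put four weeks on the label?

Those two results would not justify the date. If you supply the usual complete TiProtec, its iron chelators lower the resazurin signal of such punches after three to four weeks of cold storage and rewarming in it. Day 14 is too early to reveal this, and staining can miss it. With deferoxamine and LK 614 both omitted, expect about half of fresh activity at four weeks, which clears your threshold. Pack the four-week stock in chelator-free TiProtec, and base its label on day-28 resazurin readings divided by the fresh baseline.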